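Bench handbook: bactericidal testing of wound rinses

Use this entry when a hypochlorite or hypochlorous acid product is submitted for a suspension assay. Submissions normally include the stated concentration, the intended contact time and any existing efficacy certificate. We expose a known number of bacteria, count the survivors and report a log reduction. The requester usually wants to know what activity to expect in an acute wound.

A quick report from clean conditions can overrate a dilute rinse by a thousandfold or more, while one from dirty conditions can underrate it. The makeup of the load counts for more than its protein total.

1. Take up the bacteria in sterile broth at pH 7.2 (casein peptone 15 g/L, soy peptone 5 g/L, sodium chloride 5 g/L). This step matters most, because it supplies peptides like those believed to deplete chlorine in exudate.
2. Add 0.5 mL of suspension to 0.5 mL of 3 g/L bovine serum albumin and allow two minutes. Omit erythrocytes, which may quench too strongly.
3. Introduce 4 mL of product, so that the final load is 2 g/L peptone and 0.3 g/L albumin.
4. Transfer samples into neutralizer at 1, 5 and 15 minutes, since killing may only be delayed.
5. Include both standard loads to show how much the product depends on conditions.
6. Cross-check against equally diluted acute exudate when available, because agreement is only loosely established. State that the model may underestimate killing in chronic exudate and is unvalidated for undiluted exudate, bleeding wounds and biofilms.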